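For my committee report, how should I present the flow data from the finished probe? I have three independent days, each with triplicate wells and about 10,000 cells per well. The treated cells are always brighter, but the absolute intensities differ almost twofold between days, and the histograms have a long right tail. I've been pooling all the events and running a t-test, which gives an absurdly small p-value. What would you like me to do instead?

Treat the day as your experimental unit, so n = 3, and report the fold change over each day's control. Pooling counts every cell as an independent experiment, which is why your p-value is so small.

1. Gate every sample the same way for intact single cells, and live cells if you included a viability stain.

2. Take each well's median fluorescence, which resists the long tail. If autofluorescence is appreciable, subtract that day's unstained median.

3. Average the three wells to get one treated and one control value per day. Their spread describes technical precision only.

4. Log-transform those values and run a two-tailed paired t-test across days. Pairing on the log scale cancels the twofold shift, provided it scales both groups alike. Avoid setting the controls to 1 and running an unpaired test.

5. Back-transform the mean log difference and its 95% confidence interval to give a geometric mean fold change. List the three individual ratios too.

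For the figure, show overlaid histograms from one representative day on a log or biexponential axis, including unstained cells. Beside them, plot the daily means on a log axis with a line joining each pair, and the wells as faint points colored by day. Put the gating in an appendix.

The legend could read, "Treatment increased median fluorescence X-fold (95% CI Y to Z; paired t-test on log values; three independent experiments, each with triplicate wells of about 10,000 cells)."

If the tail grows with treatment while the main peak barely moves, also report the percentage of cells above the control's 99th percentile, since medians can miss a responding subset. Check fluorescence against forward scatter as well, because larger cells are brighter.

With three days, the interval may be wide and p may exceed 0.05, but a consistent effect is still worth presenting. For publication, plan a fixed number of additional days, with saved detector settings and calibration beads.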